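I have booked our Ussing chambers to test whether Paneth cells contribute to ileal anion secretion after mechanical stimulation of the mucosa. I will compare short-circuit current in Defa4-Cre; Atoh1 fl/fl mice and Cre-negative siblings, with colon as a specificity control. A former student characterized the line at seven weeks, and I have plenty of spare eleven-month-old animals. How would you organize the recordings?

Short-circuit current arises from net ion transport across the whole tissue, including secretion triggered by enteroendocrine serotonin. At eleven months, your mutants probably lack many small intestinal enteroendocrine and goblet cells too, so a weaker response would not implicate Paneth cells. The colon stays intact and demonstrates only regional specificity.

Record from 6–10-week-old mice for your question. At any age used, stain tissue beside each mounted piece for lysozyme, chromogranin A, and MUC2, and compare with siblings. Let those counts govern interpretation, since the late loss rests on limited observations under TNF overexpression.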